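A quick reader would call the receptor US28 unimportant, since removing nine-tenths of it leaves about half its signal. Probably a little receptor nearly fills the downstream machinery's capacity, so most of the protein adds little.

Old mice invite a similar mistake. Sounds emitted by their inner ears can stay youthful after many of the outer hair cells responsible have died, for unsettled reasons. In both cases, output conceals how much is missing.

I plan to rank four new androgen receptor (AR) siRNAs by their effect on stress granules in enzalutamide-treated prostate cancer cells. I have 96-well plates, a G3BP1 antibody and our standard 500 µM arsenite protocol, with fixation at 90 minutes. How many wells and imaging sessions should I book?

I would be judging losses by another output with little room to rise. AR corresponds to the depleted receptor or hair cells, and granules to the persisting signal. Such strong stress probably overrides AR's help, so all four siRNAs would seem inactive, however many wells I used.

I need a pilot before booking. A day in 10 µM enzalutamide sensitises these cells to about 20 µM arsenite, which induces nothing alone. I'll test 0–100 µM and keep the lowest dose that works only with the drug, since the knockdown effect disappears above that range.

Knockdown merely delays assembly, so each siRNA and control needs wells fixed at 30 and 60 minutes for ranking, and at 75 for catch-up. The early scatter will set my replicate number.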